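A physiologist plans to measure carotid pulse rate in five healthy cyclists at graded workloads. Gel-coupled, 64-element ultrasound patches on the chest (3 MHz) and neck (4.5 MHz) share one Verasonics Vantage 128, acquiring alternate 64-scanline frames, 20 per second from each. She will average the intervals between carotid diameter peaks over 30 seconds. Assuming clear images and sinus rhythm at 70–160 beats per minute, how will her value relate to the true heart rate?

Each heartbeat in sinus rhythm ejects blood and produces one main carotid expansion after a short transit delay. That delay shortens with exercise, but it changes by at most tens of milliseconds across a window, so essentially no beats are gained or lost between heart and neck.

The expansion is then sampled in frames that alternate with the chest images. This offsets the two records by roughly 25 ms, which could matter for a heart-to-carotid transit time. Pulse rate, however, uses only carotid peaks, and a fixed offset cancels from every interval.

Sampling at 20 frames per second gives about 17 frames per beat at 70 beats per minute and 7.5 at 160. The highest pulse frequency, 2.7 Hz, is well below the 10 Hz Nyquist limit. Fine waveform detail will be lost, and each peak may be mistimed by about 25 ms, so individual intervals will look uneven. When consecutive intervals are averaged, however, all the intermediate timing errors cancel, leaving only those of the first and last peaks. About 50 ms in 30 seconds is under 0.2%, or roughly 0.3 beats per minute at the highest rate.

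Peak detection could also count a dicrotic wave as an extra beat. One such error would add about two beats per minute, but with clear images the main systolic expansion is readily separated from the smaller secondary wave by ordinary prominence and spacing criteria.

Her value, calculated as 60 divided by the mean interval in seconds, should therefore match the true mean heart rate over the same 30 seconds to well within one beat per minute throughout the range, with no systematic bias from alternating the patches.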